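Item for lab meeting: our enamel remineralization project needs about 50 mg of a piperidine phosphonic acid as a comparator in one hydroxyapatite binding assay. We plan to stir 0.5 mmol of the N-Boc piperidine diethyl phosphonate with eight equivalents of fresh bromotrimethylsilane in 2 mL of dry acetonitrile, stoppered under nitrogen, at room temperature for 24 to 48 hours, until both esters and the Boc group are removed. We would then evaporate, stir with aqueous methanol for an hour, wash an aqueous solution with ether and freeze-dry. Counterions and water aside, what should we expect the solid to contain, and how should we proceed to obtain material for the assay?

We have 4 mmol of bromotrimethylsilane, enough for both esters and the Boc group. The esters become silyl esters, which aqueous methanol readily cleaves, and the carbon–phosphorus bond should survive. The two ethyl groups, however, leave as 1 mmol of ethyl bromide. In a stoppered flask holding about 2.5 mL, that is roughly 0.4 M alkylating agent, sitting in a good substitution solvent for up to two days.

Meanwhile, we are uncovering a secondary amine. The tert-butyl group leaves as its bromide or as isobutene, neither a serious threat to nitrogen. The nitrogen is protected while it remains a silyl carbamate or is protonated, but can we guarantee either? Fresh reagent in dry solvent brings little HBr, and forming tert-butyl bromide releases none. Elimination supplies some, though not necessarily a full equivalent. Any free piperidine can therefore be ethylated irreversibly.

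Would the workup rescue us? Evaporation and ether remove the alkyl bromides and silicon residues, but the N-ethyl phosphonic acid stays in water and freeze-dries with our product. We should thus expect the desired compound, plausibly mixed with its N-ethyl analogue and perhaps a little quaternary salt. The proportions would be a guess. These contaminants retain the phosphonic acid, so they would also bind hydroxyapatite, and separating them would be awkward.

Stopping early could leave monoester, and sweeping out ethyl bromide would also strip our volatile reagent. It is simpler to have the nitrogen protonated before any ethyl bromide forms. For the simplest structure, theory gives about 83 mg, leaving room for a nearly quantitative extra step.

N-ethylation is a credible enough risk to change the order. We will remove Boc first with HCl in dioxane, dry the hydrochloride, and treat that salt with bromotrimethylsilane without added base, evaporating as soon as ester cleavage is complete and working up as planned. Before the assay, we will run a quantitative proton NMR to check for N-ethyl signals and establish how much comparator the solid contains.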